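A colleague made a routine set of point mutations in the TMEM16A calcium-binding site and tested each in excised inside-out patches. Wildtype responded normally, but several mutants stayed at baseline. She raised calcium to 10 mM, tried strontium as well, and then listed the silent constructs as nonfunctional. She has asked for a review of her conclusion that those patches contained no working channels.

Repeat the recordings with millimolar cadmium as the final application before calling any construct nonfunctional. A positive control should use the activator that the mutations disturb least, and potency on wildtype does not tell you which that is.

Reversing a charge in this site can move the calcium EC50 from around 1 µM to several millimolar or out of reach. Strontium shares calcium's preference for oxygen ligands, so its failure adds little. Cadmium is similar in size to calcium but chemically softer. Its wildtype EC50 is an unimpressive 1 mM or so, yet it usually remains submillimolar to millimolar in mutants, including those with no added cysteine. Whether it needs fewer ligands or uses another site is unsettled.

Dissolve CdCl₂ to about 10 mM in 140 mM NaCl with 10 mM HEPES at pH 7.2, without EGTA or any other chelator. A micromolar dose will not do. Test 10 µM to 10 mM at +60 mV on wildtype and the worst mutants, and fit I = Imax/[1 + (EC50/c)^h], with c the concentration and h the Hill coefficient. Report the EC50 as a lower bound if there is no plateau. Then give every patch calcium first and cadmium last. Verify that the current washes out and that untransfected patches lack it.

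A patch that responds only to cadmium contains channels that reached the membrane and can open, but are poorly activated by calcium. That response may be submaximal and does not imply an intact site. A patch that responds to neither remains unresolved, especially if it has run down.

Any claim about direct coordination needs several substitutions compared across all three ions, and even ion-dependent shifts and severe charge-reversal effects are only suggestive. The support for this control comes from mouse TMEM16A single mutants. For combined mutations or other channels, screen chemically varied ions first, since cadmium blocks some channels.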